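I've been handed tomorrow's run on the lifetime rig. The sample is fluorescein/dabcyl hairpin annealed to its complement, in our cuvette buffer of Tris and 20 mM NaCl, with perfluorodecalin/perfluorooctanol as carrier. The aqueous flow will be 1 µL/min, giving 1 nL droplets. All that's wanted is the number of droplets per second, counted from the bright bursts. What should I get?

A bulk buffer is going into small compartments, where the surrounding surface can alter a probe's signal. In this oil, low salt distorts the labelled hairpin's decay, probably through the interface, and lifetime work should start at 150 mM NaCl.

But to mislead me, that distortion has to enter the quantity I report. I won't be fitting any decays. A bright droplet makes one burst as it crosses the beam, whether its nanosecond decay is a little faster or slower.

I'll keep the buffer, set the threshold between the droplet and oil signals, and count for a minute. Dividing 1,000 nL per minute by 1 nL, I expect about 17 droplets per second.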